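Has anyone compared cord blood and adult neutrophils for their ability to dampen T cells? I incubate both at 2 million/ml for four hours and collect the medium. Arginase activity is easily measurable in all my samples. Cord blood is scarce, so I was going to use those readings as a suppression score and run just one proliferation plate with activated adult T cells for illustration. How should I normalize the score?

Score proliferation across conditioning times, because your four-hour samples may well stimulate. Human neutrophils shed a small, unidentified stimulatory factor within minutes. Their arginase generally wins only after 48 to 72 hours in the medium, and a high reading in an optimized enzyme assay does not mean that arginine has run out.

Use small wells at matched density, with 150 µM arginine and dialyzed serum. Harvest at 30 minutes and one, two and three days, each with and without 1 mM nor-NOHA from plating. Measure arginine, activate T cells in the samples for 48 hours, and add labeled thymidine for another 16. Normalize to the same responder's activated medium control, and include inhibitor-only and arginine-free wells.

Compare cord and adult samples on when the uninhibited curve drops below one. The inhibited curve shows stimulation, and the gap shows arginase's contribution. Confirm increases by dye dilution and decreases by restoring 1,000 µM arginine.

The timing evidence is thin and may not transfer to cord blood. Check complete serum too before generalizing.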